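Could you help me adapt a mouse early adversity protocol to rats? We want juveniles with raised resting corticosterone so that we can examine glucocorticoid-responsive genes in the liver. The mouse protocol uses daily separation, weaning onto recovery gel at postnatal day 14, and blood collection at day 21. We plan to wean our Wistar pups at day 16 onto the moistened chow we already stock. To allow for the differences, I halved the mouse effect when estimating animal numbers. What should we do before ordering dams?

Settle the weaning diet first, because halving the effect does not cover a switch to chow. In early-weaned mice, recovery gel alone tends to lower weight and raise corticosterone, while moistened chow leaves both near normal. Such gels are low in protein and fat and lack vitamins, so malnutrition may supply part of the rise. On chow, there may be nothing to halve. This evidence is limited to one mouse strain at day 21, and later weaning may weaken the diet effect, so check it in your rats.

1. Decide what the model should represent. For separation with adequate nutrition, keep chow and consider stress reactivity as the primary outcome. If you need a resting rise, gel alone is the better candidate, but call it combined separation and nutritional stress. Poor nutrition can also alter liver gene expression directly.

2. Obtain the original gel's composition sheet, amount, feeding window and rules on chow access. Some gels are nutritionally complete, and formulations change. Have your veterinarian adapt the amounts for rats.

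3. Agree on humane endpoints that include failure to grow. Record any rescue chow as a treatment change.

4. Pilot normally reared controls against separated pups on each candidate diet, with several litters per group. To attribute effects to daily separation, add unseparated pups weaned early onto the same diet.

5. Calculate litters per group as approximately 16 × (SD/difference)², using the standard deviation of litter means and the difference on your chosen diet. This gives 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.

6. Plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it. Normal values on chow do not mean that the procedure failed.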